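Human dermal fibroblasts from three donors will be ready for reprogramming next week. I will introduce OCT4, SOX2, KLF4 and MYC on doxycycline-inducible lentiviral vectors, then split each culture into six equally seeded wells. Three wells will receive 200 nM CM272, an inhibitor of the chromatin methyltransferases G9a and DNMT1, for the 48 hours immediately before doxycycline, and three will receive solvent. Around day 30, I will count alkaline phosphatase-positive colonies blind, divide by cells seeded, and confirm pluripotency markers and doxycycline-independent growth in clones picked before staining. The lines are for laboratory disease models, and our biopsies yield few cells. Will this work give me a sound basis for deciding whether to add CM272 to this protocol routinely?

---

G9a and DNMT1 maintain repressive marks that help keep pluripotency genes silent, so inhibiting them just before the factors switch on is a sensible thing to test. The drug could also slow or kill fibroblasts during those 48 hours, leaving the treated wells with fewer cells at induction. However, the denominator is cells seeded, so any such loss counts against the drug. With scarce biopsy material, colonies per starting cell is exactly the yield that matters.

Could CM272 merely boost expression from the lentiviral vectors? Splitting after transduction gives both arms the same distribution of integrations, but looser chromatin might make those copies more active. That would complicate a claim about mechanism. The decision here concerns this same vector system, though, so extra usable colonies would be a benefit by either route.

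I take the staining more seriously, because partly reprogrammed colonies can be alkaline phosphatase-positive, and a drug might increase their number. But cells that still depend on the transgenes regress when doxycycline is withdrawn, and the picked clones will face that test as well as marker checks. A rise made up largely of false colonies would therefore show up as treated clones that fail. Blind counting also keeps expectations out of borderline calls.

That leaves the sample size. The wells are technical replicates, so there are really three biological comparisons. Each donor serves as its own control, however, which removes much of the large variation in baseline efficiency. If an arm totals about 50 colonies, counting noise is roughly seven, or 14 percent, so a doubling would stand out. A small gain might be missed, but it would also be a weak reason to add a routine step.

Yes, I am fairly confident that this will give a sound basis for the decision. It measures the yield you need, in the protocol you will use, and checks that the colonies give real pluripotent lines. Go ahead as planned next week.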